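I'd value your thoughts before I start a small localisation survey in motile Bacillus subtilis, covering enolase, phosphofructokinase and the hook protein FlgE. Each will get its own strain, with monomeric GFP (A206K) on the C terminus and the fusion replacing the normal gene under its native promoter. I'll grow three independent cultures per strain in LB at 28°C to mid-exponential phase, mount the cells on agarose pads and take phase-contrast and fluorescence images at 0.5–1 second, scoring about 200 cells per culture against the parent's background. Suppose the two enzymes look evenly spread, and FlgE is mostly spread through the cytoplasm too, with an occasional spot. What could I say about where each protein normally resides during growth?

You could say that enolase and phosphofructokinase are mainly cytoplasmic under these conditions, but you couldn't say where FlgE normally resides. Its diffuse signal would most likely be caused by the tag.

I'm thinking about where each protein has to go. The enzymes work in the cytoplasm, where GFP folds well, and A206K makes artificial clustering unlikely. If those strains grow like the parent and a blot shows intact fusions, an even signal well above background is believable, although your exposures would blur any brief associations.

FlgE, though, builds the hook outside the cell. To get there it must travel, largely unfolded, through the flagellar export apparatus and a channel roughly 2 nm wide. GFP folds into a very stable barrel that is too wide to pass, so I'd expect the fusion to be exported poorly and to remain inside. Could the occasional spots be real hooks? A motile cell has roughly twenty flagella, so I'd expect many spots around its edge. A stray one could just as well be an aggregate or a fusion stalled at an export gate.

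And because the fusion is the only copy of flgE, that strain will probably make few or no working hooks and swim poorly, if at all. Three cultures would simply reproduce the artefact, and comparing fluorescence with the parent only accounts for background.

So I'd keep the two enzyme fusions and change the FlgE label. Introduce a surface-exposed cysteine, confirm that the strain swims like the parent in soft agar, and stain intact cells with a membrane-impermeant fluorescent maleimide, using the parent as the staining control. That labels the protein after export, and you should see hooks as puncta along the cell surface.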